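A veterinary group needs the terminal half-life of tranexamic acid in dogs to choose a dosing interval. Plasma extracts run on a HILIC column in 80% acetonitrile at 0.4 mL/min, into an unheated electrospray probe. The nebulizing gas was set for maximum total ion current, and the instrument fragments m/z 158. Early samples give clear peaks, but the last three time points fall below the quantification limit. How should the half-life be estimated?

Fast, acetonitrile-rich flow is entering an unheated probe. Analyte signal therefore divides: T = P + A, where P is [M+H]⁺ and A is [M+ACN+H]⁺. With R = P/A, P = TR/(1 + R). More nebulizing gas and flow can shrink R until P vanishes while T rises. Fitting only early points then risks underestimating half-life.

Evidence across instruments is lacking, so scan through your column. If 199 dominates despite strong drying, quantify 199 → 95 against the labeled standard's adduct, potentially reaching severalfold lower concentrations. Validate that limit, remeasure the series, then fit.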